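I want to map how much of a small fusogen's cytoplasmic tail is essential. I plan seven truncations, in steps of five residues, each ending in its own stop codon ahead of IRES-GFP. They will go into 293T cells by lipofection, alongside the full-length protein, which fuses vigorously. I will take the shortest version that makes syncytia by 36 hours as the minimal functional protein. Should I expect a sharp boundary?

Best answer: You may see one, but notice that you are deliberately weakening an activity and asking where it disappears, in a format checked only at full strength. Such an endpoint depends on the sensitivity of the whole setup as well as on the thing being weakened.

Your truncations supply the weakened activities, and your setup includes an IRES-GFP cassette. That cassette can make weak but functional fusogens score as inactive, even when they are untagged and GFP is plainly visible. The mechanism is unknown and the evidence is qualitative, but a partly active truncation is an obvious candidate. You could stop too early and call residues essential when they merely help.

Build the series untagged, with each ORF alone on its transcript in one backbone, and draw the boundary from that. Check transfection using GFP in neighbouring wells, include empty vector and full-length protein, and count syncytia after staining nuclei and F-actin. If you have already made the IRES series, retest its negatives this way before tagging anything to look for expression.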